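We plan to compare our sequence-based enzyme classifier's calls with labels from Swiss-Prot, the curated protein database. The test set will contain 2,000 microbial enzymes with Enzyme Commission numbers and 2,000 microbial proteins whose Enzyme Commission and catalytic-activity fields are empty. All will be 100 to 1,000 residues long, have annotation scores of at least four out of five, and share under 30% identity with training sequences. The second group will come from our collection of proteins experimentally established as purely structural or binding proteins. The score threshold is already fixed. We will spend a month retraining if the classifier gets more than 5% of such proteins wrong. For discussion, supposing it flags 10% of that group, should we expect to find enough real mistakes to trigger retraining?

Flagging 10% of 2,000 proteins means 200 disagreements, and the retraining line sits at 100. About half the flags would therefore have to be explained away before the decision changed.

My first thought is that some flagged proteins could really be enzymes, since an empty Swiss-Prot field only means that no activity is recorded. But these proteins were also experimentally established as purely structural or binding, so their labels rest on positive evidence. Pulling the true error rate down to 5% would take roughly 105 hidden enzymes, more than one protein in twenty, even if the classifier caught every one. A few may have an undiscovered catalytic role, but allowing a generous 2% removes only 40 flags. That leaves 160 mistakes among 1,960 proteins, or about 8%.

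Could the excess be chance? The standard error on 10% of 2,000 is about 0.7 percentage points, giving an interval of roughly 8.7% to 11.3%. Related proteins may fail together, because the identity cutoff separates them from the training set without separating them from each other. Yet even if family resemblance reduced the effective sample to 400, the interval would be about 7% to 13%, still clear of the line.

I also wonder whether the test is unfairly hard. Some binding proteins keep an enzyme's fold after losing its catalytic residues, and distant sequences are harder to classify. However, calling such a protein an enzyme is still a real mistake, and the retraining rule concerns exactly this kind of protein. With the score threshold already fixed, there is also no room for tuning on the test set to distort the rate.

So yes, if 10% are flagged, I would expect roughly 160 to 200 real mistakes, comfortably enough to trigger retraining. I am quite confident of that, because the experimental evidence leaves little room for half the flags to be undiscovered enzymes. Go ahead with the comparison as planned.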